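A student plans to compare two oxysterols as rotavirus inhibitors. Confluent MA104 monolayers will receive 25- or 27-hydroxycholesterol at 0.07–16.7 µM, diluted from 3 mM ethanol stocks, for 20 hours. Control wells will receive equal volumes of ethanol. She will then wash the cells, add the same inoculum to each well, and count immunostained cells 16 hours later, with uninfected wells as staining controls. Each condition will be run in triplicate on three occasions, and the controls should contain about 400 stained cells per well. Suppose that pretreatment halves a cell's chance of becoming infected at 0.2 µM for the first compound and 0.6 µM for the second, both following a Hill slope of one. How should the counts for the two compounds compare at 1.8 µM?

Let's follow one MA104 cell through the experiment. At 1.8 µM, it sits in only 0.06% ethanol, which the controls also receive. Within minutes the oxysterol starts entering its membranes, and over the following hours the cell turns down cholesterol synthesis and redistributes its sterols. After 20 hours, it meets the virus with altered membranes and endosomes.

Could it simply be too sick to support infection? To mimic these effects, toxicity would have to disable 75–90% of the cells, and even a 20% loss would only turn a count of 100 into 80. Oxysterols can injure cells, but a confluent, slowly dividing epithelial layer should tolerate a day at this concentration. Damage is more plausible at 16.7 µM, where a parallel viability assay would be useful.

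Next we wash the cell, and we might wonder whether it recovers before the virus enters. Washing removes free compound, but membrane-associated sterol and the cell's adaptations fade over hours, while entry takes roughly an hour. Besides, our assumed potencies already describe protection after pretreatment. Sixteen hours later, an infected cell has made enough antigen to stain. With only 400 positives in a confluent well, multiple hits are uncommon, so counts should track the chance of infection.

We can therefore take the remaining fraction as 1/(1 + concentration/IC50). That gives 1/10 for 25-hydroxycholesterol and 1/4 for 27-hydroxycholesterol. We expect about 40 and 100 stained cells per well, respectively, or 90% and 75% inhibition. The counts differ 2.5-fold, slightly less than the threefold difference in potency.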